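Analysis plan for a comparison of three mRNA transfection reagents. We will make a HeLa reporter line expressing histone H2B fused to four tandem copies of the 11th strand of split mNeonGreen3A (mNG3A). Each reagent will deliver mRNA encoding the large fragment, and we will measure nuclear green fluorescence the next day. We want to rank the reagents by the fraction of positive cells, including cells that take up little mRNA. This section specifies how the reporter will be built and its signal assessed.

The usual design repeats the native strand and expects brightness to follow copy number. On H2B in HeLa cells, however, four native copies yield only about a third more signal than one. That reporter would carry a longer tag with little added separation from background, so we will choose a redesigned strand before making the line.

We will remove residues 14–16, the Asp-Met-Met tail, from every repeat and put either one or two aspartates at each new C-terminus. Each ending will be made with phenylalanine 12 retained and with tyrosine in its place. All four candidates will be built as four-copy H2B fusions, since that is the form the assay needs. The native four-copy array will be the benchmark, and a single native strand will show the gain from repetition.

HeLa cells in 24-well plates will receive 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well. Every construct will be co-expressed with the same reference fluorophore, with total DNA held constant. These amounts are workable at four copies but may not fill every strand, so we will report relative brightness under these conditions.

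For each cell, we will subtract background from both channels and divide green by reference intensity. Each candidate's median ratio will then be divided by that of the native array. A good four-copy redesign should give slightly more than double the single-copy signal, so falling short of fourfold will not count as failure. We will also examine the highest-expressing cells for aggregates.

The reporter line will be made from the brightest candidate that exceeds the native array and shows no aggregation. All three reagents will be ranked in that line, using one positivity threshold set on mock-transfected cells.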